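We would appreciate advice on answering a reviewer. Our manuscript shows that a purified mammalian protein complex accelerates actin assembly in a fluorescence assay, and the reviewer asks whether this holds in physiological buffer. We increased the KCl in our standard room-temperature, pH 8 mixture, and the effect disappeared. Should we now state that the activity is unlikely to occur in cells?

What catches my eye is that your reaction stayed at room temperature and pH 8 when the salt went up. You introduced the feature of cytoplasm that screens electrostatic binding and omitted two that favor actin assembly. That can hide a real activity, so hold off on the statement.

Prepare the buffer with 100 mM KCl and bring it to pH 7.0 at 37 °C. Prewarm the mixture and confirm the temperature in the cuvette. Start with actin alone at about 2 µM, reducing it if the lag is too brief. Then test each component and the whole complex, expressing maximum slopes relative to actin alone in that same buffer. On the same day, run those aliquots in your original low-salt conditions, so that a bad preparation cannot pass for salt sensitivity.

If the effect returns, work toward 150 mM KCl and test with profilin before arguing for a cellular role. Activated talin-vinculin recovers in warm, neutral buffer, but your complex may not. If only the low-salt control responds, report that limitation with all three conditions stated.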